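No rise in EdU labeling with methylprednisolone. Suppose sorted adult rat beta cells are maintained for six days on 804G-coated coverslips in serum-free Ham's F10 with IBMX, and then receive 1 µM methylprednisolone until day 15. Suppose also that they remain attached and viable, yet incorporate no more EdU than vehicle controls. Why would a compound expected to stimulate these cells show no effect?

The first dose came too late. Cells cultured this way respond when methylprednisolone is introduced at seeding or on day 3, but by day 6 they have lost that proliferative response. They stay viable, and nine days of exposure does not bring it back. The result therefore does not show that the compound is inactive.

The mechanism has not been identified. A change confined to the steroid response is one possibility, and a general descent into deep quiescence is another, but neither has been tested.

Repeat with a fresh preparation, adding 1 µM steroid or vehicle no later than the morning after plating. Replace medium and treatment every 72 hours, and apply 10 µM EdU for a 72-hour period beginning at least three days after the first dose. Labeling on days 12–15 is fine, because unbroken treatment sustains DNA synthesis that long.

If the early-treated cells also fail to respond, examine cell quality, the dose and the EdU detection. If they respond, make the early start your standard procedure.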